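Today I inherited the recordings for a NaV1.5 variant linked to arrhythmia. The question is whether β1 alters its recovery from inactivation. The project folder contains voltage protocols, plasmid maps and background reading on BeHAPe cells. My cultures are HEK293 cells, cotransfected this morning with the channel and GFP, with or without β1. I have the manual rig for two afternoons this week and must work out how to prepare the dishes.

The background reading makes me pause over the replating. BeHAPe cells develop membrane blebs when put into fresh medium or sheared with a pipette, and that can make gigaohm seals impossible. Working with them means conditioning medium over a week in advance, lifting with Versene the day before, dispersing through a 10 µm mesh, and finishing each dish within about half an hour in bath solution.

My cultures, though, are HEK293. The fragility belongs to the BeHAPe line and probably comes from an off-target mutation. It does not come with expressing NaV1.5 or leaving out β1. HEK293 cells routinely seal well after ordinary dissociation, so nothing here calls for postponing the work.

I will detach them in our normal way, resuspend in fresh medium, triturate until they separate and plate at low density. Once they have attached, I will choose isolated green cells, check seal and access resistance, and run the paired-pulse protocol. Both groups will get identical handling, and I will alternate between them each afternoon.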